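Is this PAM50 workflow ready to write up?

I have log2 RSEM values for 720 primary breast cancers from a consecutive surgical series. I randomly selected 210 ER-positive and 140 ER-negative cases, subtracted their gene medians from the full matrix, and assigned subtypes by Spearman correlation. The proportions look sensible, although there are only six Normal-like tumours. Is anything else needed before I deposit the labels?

The detail that stands out is "randomly selected". Change your seed and you can expect around 5% of labels to change, despite having 350 ER-matched cases. Plenty of tumours have almost identical correlations with their top two centroids, so even precise medians leave them liable to flip.

Add a second pass. Group the entire series by your present labels and get per-gene means from the log2 values before centring. With so few Normal-like cases, use:

reference = (LumA mean + LumB mean + HER2-enriched mean + Basal mean) / 4

Do not weight by group size, or the commonest subtype will dominate. Subtract this from the uncentred matrix and call subtypes again against all five centroids.

Run both passes under ten seeds and count matching labels between runs, since standard errors of medians will not tell you this. Expect agreement near 99%, which shows reproducibility without proving biological truth. Deposit the labels with ambiguous cases flagged, plus the reference, noting that it suits only matching RSEM processing and should not be applied to FPKM data.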